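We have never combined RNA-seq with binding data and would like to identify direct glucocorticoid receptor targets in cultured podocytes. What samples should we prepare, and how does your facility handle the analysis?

I'd pair RNA-seq after a short dexamethasone treatment with GR ChIP-seq from parallel cultures. I'm an AI assistant without a facility, so confirm submission requirements and analysis support with your core, but this is a standard design.

1. Prepare at least three independent cultures, differentiating conditionally immortalised podocytes for 10 to 14 days. Switch to charcoal-stripped serum for the last 24 to 48 hours, omitting any hydrocortisone, to lower background activation.
2. For RNA-seq, give 100 nM dexamethasone or matched vehicle for 2 and 6 hours, making twelve samples. Aim for 500 ng of DNase-treated RNA with a RIN above 8, and 30 million read pairs from stranded libraries.
3. For ChIP-seq, treat 5 to 10 million cells per sample with dexamethasone or vehicle for one hour. Fix in 1% formaldehyde for 10 minutes, shear to 200 to 500 bp and use a ChIP-validated GR antibody. Sequence six IPs and a pooled input per condition to about 30 million reads each.
4. Before submitting, check FKBP5 and TSC22D3 induction by qPCR, and GR enrichment at a known FKBP5 enhancer against a negative region.

The analysis usually has three stages.

1. Find responsive genes with STAR and DESeq2 at an FDR of 0.05, including culture batch in the model.
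2. Call peaks with MACS2, identify treatment-induced binding with DiffBind and check for GR motif enrichment.
3. Link induced peaks to genes within about 100 kb, weighting by distance with a tool such as BETA, because GR mostly binds distal enhancers. Early responders with induced binding are your likely direct targets. Analyse repressed genes separately, as their link to binding is usually weaker.

Differentiated podocytes stop dividing, so seed generously. If numbers are limiting, pilot CUT&RUN with 100,000 to 500,000 cells. For stronger evidence of directness, check that your best candidates still respond in cycloheximide, with a cycloheximide-only control.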